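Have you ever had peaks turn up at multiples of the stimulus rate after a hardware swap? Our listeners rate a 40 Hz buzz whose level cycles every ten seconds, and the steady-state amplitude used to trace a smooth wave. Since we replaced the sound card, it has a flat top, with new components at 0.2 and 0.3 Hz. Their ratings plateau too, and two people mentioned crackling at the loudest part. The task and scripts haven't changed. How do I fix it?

That pattern points to clipping in the new audio chain. Flattening a 0.1 Hz cycle creates harmonics at 0.2 and 0.3 Hz, and the crackling and rating plateau suggest the sound itself is distorted. Pause testing, since it may also be louder than intended.

1. Record a few cycles from the output with an oscilloscope or a line input with spare headroom, keeping the headphones connected. Squared-off peaks mean clipping, while intact waves under a flattened envelope suggest a limiter.

2. Turn off enhancements and loudness equalisation, use ASIO or exclusive mode, and match the card's sample rate to your script.

3. Lower the digital level by 6 to 12 dB and record again. If the smooth cycle returns, you were short of headroom. If the card's output is clean but still crackles through the headphones, check them and any downstream amplifier.

4. Recalibrate with a coupler and sound level meter at the bottom, middle and top of the sweep. If you can't reach the original peak cleanly, add a headphone amplifier or refit the old card.

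5. Run one listener to confirm that the EEG and ratings are smooth again.

Flag all sessions since the swap and repeat them if possible, because those people heard a different stimulus. Save the clean output recording as a reference for future hardware changes.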